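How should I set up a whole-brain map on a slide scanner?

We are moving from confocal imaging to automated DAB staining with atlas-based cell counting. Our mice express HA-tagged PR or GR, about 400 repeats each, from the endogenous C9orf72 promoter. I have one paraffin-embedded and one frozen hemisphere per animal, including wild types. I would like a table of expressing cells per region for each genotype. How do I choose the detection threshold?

Most people would tune the threshold on HA-stained GR slides, apply it to PR, and try anti-PR if nothing appeared. That could produce a table of zeros for a brain that makes the protein. Long, endogenously driven polyPR can be missed by both antibodies, and DAB needs accessible epitope just as fluorescence does.

Use the frozen halves first. Compare transcripts by quantitative RT-PCR between a shared upstream exon junction and the tag, taking 2^(−ΔΔCt) relative to a housekeeping gene and the GR line. Homogenize more tissue in RIPA containing 2% SDS, sonicate, and clear at 13,000g for 20 minutes at room temperature. Test the supernatant in a sensitive sandwich immunoassay for each repeat, against wild type and the opposite genotype.

The evidence is limited, so try both antibodies on a few slides with positive controls. Map only genotypes that stain above wild type. If PR shows up only in lysate, report it as expressed with undetermined distribution. A shared promoter does not make the GR map a substitute.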